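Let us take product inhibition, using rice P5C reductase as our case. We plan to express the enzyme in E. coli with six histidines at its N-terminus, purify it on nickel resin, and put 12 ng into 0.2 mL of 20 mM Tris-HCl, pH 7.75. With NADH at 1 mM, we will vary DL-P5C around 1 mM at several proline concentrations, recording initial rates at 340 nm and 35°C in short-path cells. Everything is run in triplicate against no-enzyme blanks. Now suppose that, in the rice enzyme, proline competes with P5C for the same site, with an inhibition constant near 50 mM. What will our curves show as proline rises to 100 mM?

My first thought is the tag, which could disturb assembly or bind stray nickel. However, six histidines are small, and they would have to reshape the substrate site to change the type of inhibition. A modest shift in constants is more plausible, and the curves would keep their pattern.

Next I consider what comes with the reagents. P5C is usually stored in acid, which could overwhelm 20 mM Tris, so I would neutralise it just before use and equalise the resulting salt across the series. Proline is almost entirely zwitterionic at pH 7.75, so even 100 mM adds little ionic strength. Could it drive the reaction backwards? The equilibrium strongly favours proline at this pH, and there is initially almost no NAD+, so I can dismiss that.

I therefore expect ordinary competitive inhibition. The apparent Km for P5C will rise by a factor of 1 + [proline]/Ki, doubling at 50 mM and tripling at 100 mM, while Vmax stays unchanged. Double-reciprocal lines will steepen and meet on the vertical axis. At 100 mM proline, rates will be about a third of control well below the uninhibited Km, and half of control at that Km. I would report Km in terms of L-P5C, which is half the DL concentration.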